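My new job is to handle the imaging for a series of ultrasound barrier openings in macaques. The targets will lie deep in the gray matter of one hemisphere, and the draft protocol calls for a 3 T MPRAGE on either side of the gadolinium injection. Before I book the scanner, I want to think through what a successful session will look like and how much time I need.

I shouldn't count on an obvious bright patch. A real opening here can be hard to pick out on MPRAGE and still show clearly on T1-SPACE, the variable-flip-angle 3D turbo spin echo. Maybe darkened blood helps, or maybe it just responds better to a little gadolinium.

So I need time for both. I'll set SPACE to TR 700 ms, TE 6.4 ms and 0.5 mm isotropic voxels, and hold the wait after injection constant. After registering it to the anatomy, I'll trace foci along the beam. Slow veins could fool me, so I'll look in three planes and at the other hemisphere.

I can't promise it will be better here, since labs disagree and truer borders are unproven. I'll use four sessions to check, matching resolution and approximate duration and alternating the order. I'll score target-versus-mirror contrast-to-noise, blinded outlines and spurious spots on the untreated side. If order decides the winner, I'll equalize the delays and retry. I'll adopt SPACE if it wins both ways, and otherwise stay with MPRAGE and baseline subtraction.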